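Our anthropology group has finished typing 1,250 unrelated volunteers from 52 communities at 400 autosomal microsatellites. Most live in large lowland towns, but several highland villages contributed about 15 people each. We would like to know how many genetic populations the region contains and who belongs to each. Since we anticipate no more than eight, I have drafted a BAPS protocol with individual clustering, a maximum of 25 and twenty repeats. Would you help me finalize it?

Add an independent check on the search. Although 25 exceeds your expected count, it also caps how finely people are divided at initialization. A slightly distinct village can be absorbed at that stage in all twenty repeats.

Begin by clustering the 52 communities as groups, using ten runs at a maximum of 30. Take the best log marginal likelihood as your benchmark. With the same people, loci and model, this solution is also a valid partition of individuals, so any lower-scoring individual result is demonstrably suboptimal.

Next, run replicated individual searches at 25, 100, 300, 500 and 800. Finish only when the best score meets or surpasses the benchmark and further increases bring no gain. There is little evidence for any universal setting, so let the scores guide you. If your software accepts a starting partition, try the community solution too.

Adopt whichever partition scores highest, compare memberships across routes, and publish the maxima and both sets of scores. Describe it as the best solution found, since a better one may still exist.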